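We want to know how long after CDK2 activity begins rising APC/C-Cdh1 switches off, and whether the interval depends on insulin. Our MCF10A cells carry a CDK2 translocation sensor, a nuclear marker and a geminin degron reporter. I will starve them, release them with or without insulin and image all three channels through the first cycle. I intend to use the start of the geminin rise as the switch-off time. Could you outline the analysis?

Geminin traces arise because the cell keeps making the reporter while active APC/C-Cdh1 keeps marking it for destruction. Once the ligase switches off, the protein survives and fluorescence builds. The start of the rise therefore marks the event you want.

Trouble comes when that moment is used to stand for DNA synthesis. In MCF10A cells in their first cycle after starvation, median EdU becomes detectable about an hour after onset, although the two roughly coincide in cycling cells. A question about replication would call for a closing EdU pulse matched to the traces. Your interval ends at APC/C-Cdh1 inactivation, and onset marks that whenever synthesis begins, so the standard analysis is right.

1. Film both media in parallel with the same exposure and frame interval, and note the time of release.
2. Segment and track nuclei using the nuclear marker, and subtract background in each channel.
3. Calculate CDK2 activity as the sensor's cytoplasmic signal divided by its nuclear signal. Extract nuclear geminin intensity from the same frames.
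4. Choose one rule for the start of the CDK2 rise and one for geminin onset. Apply them unchanged to both media, and inspect some traces by eye to confirm that the calls sit where the rises begin.
5. For each cell, subtract the time of the CDK2 rise from the time of geminin onset.
6. Compare the distributions of these intervals with and without insulin, and see whether independent replicates agree. Also report how many cells raised CDK2 activity without reaching geminin onset before the movie ended, since silently dropping them would favor fast cells.

You need no EdU calibration for this, and adding an hour would put an error into a correct measurement. Use the onset times as they are, and report the interval from CDK2 activation to APC/C-Cdh1 inactivation.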